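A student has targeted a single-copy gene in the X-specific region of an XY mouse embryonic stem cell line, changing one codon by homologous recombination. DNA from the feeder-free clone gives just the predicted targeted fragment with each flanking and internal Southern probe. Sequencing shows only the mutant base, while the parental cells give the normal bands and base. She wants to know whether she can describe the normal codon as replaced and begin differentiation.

A blot or sequencing trace pools the signals from every copy of the assayed region. The number of normal copies is therefore N = u + r, where u counts those on untargeted chromosomes and r counts those retained on the targeted one.

In an autosomal heterozygote, u = 1. Clean replacement gives N = 1, while a large tandem duplication retaining the original sequence gives N = 2. Both produce a normal band and base, so that situation calls for a dosage measurement or removal of the untargeted chromosome by breeding.

Here the gene lies on the only X chromosome and has no partner on the Y. Thus u = 0 and N = r, meaning that any retained normal copy would show directly.

The parental sample demonstrates that the assays detect normal sequence. The clone shows none, giving N = 0 and hence r = 0. Its flanking fragments place the change at the intended locus, and its trace confirms the codon. The ordinary interpretation holds, and she can report replacement and proceed with differentiation.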